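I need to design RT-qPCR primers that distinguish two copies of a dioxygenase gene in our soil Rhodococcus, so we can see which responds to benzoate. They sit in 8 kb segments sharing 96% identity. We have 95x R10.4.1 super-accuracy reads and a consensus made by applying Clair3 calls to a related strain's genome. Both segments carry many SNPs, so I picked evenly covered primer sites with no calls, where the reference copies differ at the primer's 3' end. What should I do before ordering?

When long, similar copies are also rich in variants, reads from one can align to the other. The true base then shares a pileup with the other copy's base, and Clair3 may call nothing. Your consensus keeps the reference base at such sites, so a difference your primers depend on might not exist in your isolate. Even coverage cannot exclude this, because reads can move in both directions. Establish both sequences first.

1. Align the reference to itself using `nucmer --maxmatch --nosimplify`, then run `show-coords -rTH -I 60`. Remove self-matches and merge the intervals to locate all related segments.
2. Tally variants per 100 bp, including uncalled pileup differences, and mark repeats that exceed the genomic background.
3. Examine base counts throughout each copy, particularly under the primers. Suspect any mixture well above single-copy noise, especially one involving the other copy's base. Good calls nearby do not clear a site.
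4. Repeat the calling with Medaka and the model for your basecaller. Evidence that it does better here is limited, so check its additions in the next step. Most other callers can share Clair3's omissions.
5. Spend most of your effort on reconstructing the copies separately. Use reads running well into unique flanks, preferably both, or a de novo assembly spanning each segment. Count the supporting reads, since a good average read length does not ensure that they dominate. Confirm that the mixtures clear, then compare each consensus with the reference. If they remain, investigate extra copies or a mixed culture, either of which could confound your expression assay.
6. Accept a primer site as matching only with support from its own copy. Label any other uncalled site "no variants called; sequence unresolved in a variant-dense repeat."

Then align the two resolved genes, place the 3' ends on confirmed differences, and test primer specificity and efficiency as usual.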